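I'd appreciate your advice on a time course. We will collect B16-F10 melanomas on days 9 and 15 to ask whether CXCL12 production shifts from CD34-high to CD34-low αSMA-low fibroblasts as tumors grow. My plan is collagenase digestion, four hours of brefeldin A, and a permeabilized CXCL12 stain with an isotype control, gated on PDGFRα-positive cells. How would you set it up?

Your comparison depends on a subset whose brightness is misleading. In B16-F10 digests, most of the strong CXCL12 signal from CD34-low αSMA-low fibroblasts sits on the cell surface. Your stain would count it together with internal protein, so a change in surface coating could pass for a change in production. Neither brefeldin A nor the isotype prevents this.

At both time points, make two aliquots per tumor. Expose one to the CXCL12 antibody cold, with membranes intact, and wash before permeabilizing for αSMA. Give the other the same antibody after permeabilization. Each needs its own background control. Plot both readings for every subset.

Reserve cells from both days for single-cell RNA sequencing as well. Cxcl12 transcript is enriched in CD34-high fibroblasts in this model, but ample message in CD34-low αSMA-low cells would keep them candidates even with mostly external protein.

Describe predominantly external staining as surface-associated CXCL12, and claim a shift in production toward that subset only if the RNA supports one.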